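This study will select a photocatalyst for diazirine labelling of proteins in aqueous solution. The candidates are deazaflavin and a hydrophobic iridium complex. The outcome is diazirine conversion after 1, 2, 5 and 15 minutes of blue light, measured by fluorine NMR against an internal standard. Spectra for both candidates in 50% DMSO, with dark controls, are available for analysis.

The existing spectra will not decide the selection alone. Deazaflavin photo-oxidises DMSO to dimethyl sulfone, accelerating its own breakdown, so they are likely to undervalue it.

Its primary estimate will come from new, otherwise matched runs in pH 7.4 PBS, with DMSO limited to 2% stock carryover. Percentage conversion will be 100 × (1 − R/R₀), with R and R₀ the illuminated and dark diazirine-to-standard ratios. Hydrophobic iridium will retain its solvent, and a water-soluble analogue will provide the comparison in PBS.

Because the penalty's magnitude is uncertain, we will report deazaflavin's results in each medium separately.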